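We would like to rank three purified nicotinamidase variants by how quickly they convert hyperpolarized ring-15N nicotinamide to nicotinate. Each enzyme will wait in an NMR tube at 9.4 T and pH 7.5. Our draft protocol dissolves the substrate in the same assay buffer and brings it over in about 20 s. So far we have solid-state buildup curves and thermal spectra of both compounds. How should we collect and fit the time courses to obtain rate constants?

Your fit needs substrate that arrives polarized, and assay buffer would deliver almost none, since neutral nicotinamide loses its ring polarization within seconds at low field.

Use ordinary water at pH 13 for dissolution, with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Ensure the sample travels at pH 12–13, as its lifetime keeps improving well past the pKa. Protective additives and transfer magnets are unnecessary. D2O cannot substitute for base and seems detrimental alongside it.

Add pretitrated acid at the magnet, immediately before the substrate meets the enzyme. Mix fast and completely, because a few seconds in the stray field can cost most of the signal, and uneven mixing gives two peaks that could mimic product. Keep the stock base-free, and run an enzyme-free blank for nicotinate formed by hydrolysis.

Then, with substrate and product signals S and P, fit dP/dt = kS − RP, where R = 1/T1 − ln(cos α)/TR uses the product's T1, flip angle α and repetition time TR. Compare k at matched enzyme and substrate concentrations.

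Reports on alkaline transfer are mixed, so first verify that your blank retains enough signal after neutralization.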